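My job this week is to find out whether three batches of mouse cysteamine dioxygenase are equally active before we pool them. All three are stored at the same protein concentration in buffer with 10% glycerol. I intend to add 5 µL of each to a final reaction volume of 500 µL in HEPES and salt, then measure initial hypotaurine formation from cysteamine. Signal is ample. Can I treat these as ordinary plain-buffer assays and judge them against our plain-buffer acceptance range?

Glycerol deserves a moment's thought with this enzyme and substrate. At 25% it roughly doubles catalytic efficiency, and at 55% it speeds turnover about sevenfold at low cysteamine and 2.5-fold at saturation. If a reaction carried that much, comparing it with a plain-buffer range could make a poor batch look healthy.

What counts is the concentration in the reaction, however. Putting 5 µL into a total of 500 µL is a hundredfold dilution, so 10% in the stock becomes 0.1% in the tube. Even 5% makes little difference to catalytic efficiency, and I will be fifty times below that. Each batch also contributes the same volume of the same storage buffer, so the three are already matched.

There is no reason to desalt the stocks or run a glycerol series for this job. Nor do I need extra activity, since the signal is ample and the acceptance range applies to plain buffer. I will note 0.1% final glycerol in the record, run the assays as planned and compare the rates directly with our usual range.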